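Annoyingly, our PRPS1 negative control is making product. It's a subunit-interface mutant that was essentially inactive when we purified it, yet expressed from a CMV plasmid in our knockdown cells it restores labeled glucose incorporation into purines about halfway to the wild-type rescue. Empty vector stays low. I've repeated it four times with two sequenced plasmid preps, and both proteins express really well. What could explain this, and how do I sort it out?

My best bet is that the mutant regains activity in cells. An interface mutation leaves the catalytic residues intact, so anything that restores assembly can restore PRPP synthesis. I'd consider three explanations, in this order:

1. It assembles with endogenous subunits. Knockdown leaves some PRPS1, and PRPS2 is probably still there. Because active sites form between subunits, mixed complexes could add real activity. A knockout background or a catalytic mutant addresses this.
2. Overexpression drives self-assembly. CMV can push concentrations well above those in your enzyme assay, overcoming a weakened interface. The fix is near-endogenous expression from a weaker or inducible promoter.
3. The purified protein misled you. PRPS1 needs phosphate and magnesium and is inhibited by ADP, and a fragile mutant may not survive purification. Reassay fresh protein across a wide concentration range with 5 and 50 mM phosphate, alongside wild type.

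The quickest informative experiment is to titrate both plasmids over about a 20-fold range, keeping total DNA constant with empty vector. Include an active-site mutant that you've confirmed is inactive, and blot with a PRPS1 antibody against parental cells. Sort on a fluorescent marker if possible, since less plasmid also means fewer transfected cells. If interface-mutant rescue disappears at endogenous levels while wild type still works, it depends on overexpression.

To separate the first two causes, repeat in a PRPS1 knockout with acute PRPS2 depletion, since a stable double knockout may not be viable. Loss of mutant rescue points to endogenous partners, which co-immunoprecipitation can support, while persistence means the mutant works on its own.

If the active-site mutant rescues too, check whether your transcripts are soaking up the knockdown reagent and letting endogenous PRPS1 recover. Recoding the target site fixes that.

Also run a short labeling course, around 15, 30 and 60 minutes, following M+5 PRPP and IMP. Purine labeling can plateau, so half the rescue may reflect far less than half the activity.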